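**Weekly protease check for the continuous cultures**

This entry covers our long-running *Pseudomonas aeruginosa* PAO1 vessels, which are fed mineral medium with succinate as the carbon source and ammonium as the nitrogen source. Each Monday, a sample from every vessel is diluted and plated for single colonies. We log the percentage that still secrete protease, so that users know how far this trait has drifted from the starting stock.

1. Check the feed, because it determines what a halo can tell you. In populations evolved on casein, rpoS mutants can clear milk while exploiting other cells' aminopeptidase, and counting cooperators requires an extra growth test with N-acetyl-L-glutamate as sole nitrogen source. Succinate and ammonium are used without extracellular proteolysis. That form of cheating cannot operate in these vessels, so ordinary milk scoring is sufficient.

2. Pick about a hundred colonies per vessel at random. Favouring large colonies could bias the percentage.

3. Patch them onto quarter-strength LB agar with 4% skim milk. Add the starting stock and a lasR mutant to each plate to show what normal and deficient clearing look like on that batch.

4. Read the plates after 18 hours at 37°C. Halos keep widening, so a fixed time makes different weeks comparable.

5. Divide the number of clearing patches by the number that grew, and multiply by 100. Enter this as the percentage secreting protease, since that is the trait the plate shows and the log tracks.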